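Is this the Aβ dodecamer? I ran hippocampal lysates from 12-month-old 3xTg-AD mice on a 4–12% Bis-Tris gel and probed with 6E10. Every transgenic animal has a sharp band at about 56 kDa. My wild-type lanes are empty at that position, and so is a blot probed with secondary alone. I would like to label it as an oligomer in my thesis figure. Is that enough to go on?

Not yet. Your mice also express human tau, which wild-types lack. Mutant human tau mice without human APP can give a 6E10 band near 55 kDa, possibly through cross-reaction with tau. The evidence is thin, so check it yourself. Run age-matched, identically extracted hippocampus from a tau-only line, such as rTg4510, beside your samples, and confirm on a duplicate blot that it contains at least as much human tau. A band in that lane cannot be human Aβ. If one appears, leave your matching band out of oligomer totals until it is identified.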